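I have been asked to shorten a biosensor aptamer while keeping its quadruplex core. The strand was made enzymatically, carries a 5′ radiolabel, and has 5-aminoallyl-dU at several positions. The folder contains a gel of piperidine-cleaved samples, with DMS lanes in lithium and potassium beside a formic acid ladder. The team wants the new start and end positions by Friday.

My boundaries depend on which guanines are protected, so the numbering comes first. I cannot treat aminoallyl-dU (X) as a silent thymine, because it yields bands with both DMS and formic acid. If I counted only guanines up a DMS lane, every X would move my later assignments one guanine toward the 3′ end. I could end up trimming away an essential tract.

I will write out all A, G and X positions for the ladder, and all G and X positions for DMS, then align them using an unmistakable cluster. Across the resolved region, the ladder should have gaps only at C and ordinary T.

Next I will subtract background, normalise to lane totals, and compute 1 − (potassium / lithium) at each true guanine. X stays out of the scoring, since it could make a protected tract look partly exposed and dispensable.

Support for this cleavage is thin, so I will settle any uncertain boundary by probing a thymine version, which should lack those bands. Then I can propose truncations that retain every protected tract.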